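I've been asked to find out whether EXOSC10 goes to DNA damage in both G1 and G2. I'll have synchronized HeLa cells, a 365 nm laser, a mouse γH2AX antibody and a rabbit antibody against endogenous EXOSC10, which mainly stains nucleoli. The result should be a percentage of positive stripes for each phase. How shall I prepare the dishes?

I'll be making yes-or-no calls on a small fraction of a protein, with the bulk of it parked close by. A store like that swamps the picture, and probably leaves few molecules free to travel, so real arrivals get counted as absences.

My store is the nucleolus. If I simply sensitize, irradiate and stain, both percentages are likely to come out low, and I could declare that a phase has no recruitment when I merely couldn't see it.

So I need EXOSC10 out in the nucleoplasm first, which inhibiting ribosomal RNA synthesis achieves. After 10 µM BrdU overnight, I'll give both populations 40 nM actinomycin D for one hour before irradiation. That's 2 µL of 40 µM stock in 2 mL, with additions staggered to equalize exposure. Unirradiated cells should tell me whether release is equivalent in the two phases, and whether the drug alone raises γH2AX. I'll fix at 30 minutes, alongside an irradiated drug-free dish.

I mustn't add extra for good measure. High doses also inhibit RNA polymerase II, which impairs EXOSC10 recruitment, so I'll stay at 40 nM, where polymerase I is the main target.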